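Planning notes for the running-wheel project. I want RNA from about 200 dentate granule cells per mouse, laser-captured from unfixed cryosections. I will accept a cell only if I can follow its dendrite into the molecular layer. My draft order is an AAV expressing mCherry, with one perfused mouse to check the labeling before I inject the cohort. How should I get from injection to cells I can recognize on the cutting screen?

What matters most is whether I can see dendrites on the final dehydrated slide, and my draft fails there. Soluble mCherry becomes undetectable in fresh-frozen mouse brain after air-drying, ethanol and xylene. The perfused mouse could look excellent and give me false confidence. Plain GFP and farnesylated GFP vanish too.

A fluorophore fused directly to a suitable transmembrane protein survives. Both ChR2-YFP and eNpHR3.0-YFP keep granule cell bodies and dendrites outlined, so my steps are these.

1. I'll order ChR2-YFP, checking on the map that it is a direct fusion and that YFP isn't made as a separate protein.
2. I'll adjust the dose to label about 10% of granule cells, which is sparse enough to tell dendrites apart.
3. I'll embed a pilot brain fresh, freeze it and cut 10–12 µm sections onto glass. Membrane slides would need their own check.
4. Immediately before capture, I'll air-dry for five minutes, run 75%, 95% and 100% ethanol for 30 seconds each, and finish with one minute in xylene.
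5. I'll judge the dendrites on that slide at the capture microscope.
6. I'll keep the paraformaldehyde-perfused mouse as an expression control. If it is also dark, I'll sort out expression and imaging first.

ChR2 is a functional channel, and I can't assume it leaves the transcripts alone. Runners and sedentary controls will get the same construct and dose.

Could gentler handling spare me the change? Soluble tdTomato and, more diffusely, EGFP can mark somata under an optimized procedure with fresh embedding and sections kept frozen until rapid dehydration. If cell bodies were enough, I would pilot that with my existing reporter. My acceptance rule needs dendrites, though, so I'm changing the order to ChR2-YFP.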